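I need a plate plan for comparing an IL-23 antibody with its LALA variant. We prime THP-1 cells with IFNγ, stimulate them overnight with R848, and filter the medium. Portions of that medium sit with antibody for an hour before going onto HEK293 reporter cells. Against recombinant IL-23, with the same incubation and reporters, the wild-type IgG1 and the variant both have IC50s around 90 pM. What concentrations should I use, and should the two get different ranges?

Use the same range for both, centered on about 90 pM.

A silenced antibody can need roughly ten times its soluble-assay concentration when live producers keep secreting cytokine beside the reporters. Wild-type IgG1 appears to escape that penalty by anchoring to CD64 on the producers. However, your filtration removes the THP-1 cells. The antibody meets a fixed amount of IL-23 and has an hour to bind before any reporter sees it. This is an ordinary soluble assay, so your existing values are the right guide.

1. Pool enough filtered medium for all the repeats, and freeze it in single-use portions.
2. Titrate it on the reporters beside recombinant IL-23. Choose a dilution that gives a strong, unsaturated signal, ideally matching the activity used in your earlier assay.
3. Prepare ten threefold dilutions of each antibody, starting at a final concentration of 10 nM. This runs from about 100 times the expected IC50 down to about 0.5 pM.
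4. Premix for the usual hour, add to the reporters in replicate wells, and read at your established time. Keep both antibodies on the same plate.
5. Include wells without antibody, wells with an isotype control, and reporters in fresh medium. Also test fresh medium containing any IFNγ and R848 that would carry over.
6. Fit four-parameter curves and confirm both plateaus. Average log IC50s over independent runs, then report each value and their ratio.

Expect a ratio near one. If both curves move to higher concentrations together, check the IL-23 dose first, because occupying half the cytokine takes bivalent IgG at no less than a quarter of the cytokine's molar concentration. If inhibition levels off early, look for other reporter-activating substances in the medium. If only one antibody shifts, check that stock's concentration and aggregation.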